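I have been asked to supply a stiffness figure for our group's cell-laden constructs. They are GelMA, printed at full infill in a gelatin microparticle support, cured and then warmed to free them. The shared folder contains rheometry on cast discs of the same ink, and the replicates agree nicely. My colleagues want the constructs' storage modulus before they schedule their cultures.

Can I borrow the cast number? Those discs never met the bath. Prints probably take up particles that later melt into pores, even at full infill, and they can end up over ten times softer. My instinct to allow a little for dilution and voids would give only about threefold.

I'll send the cast G′ divided by 15–20, marked as an order-of-magnitude estimate that could still be high. Support for that factor is thin, so I need our own ratio.

That means about three separate print batches, with pressures logged, and matching castings. I'll run released 8 mm punches on sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. I shouldn't expect the tidy agreement of the cast discs.

I'll also take wet over freeze-dried mass after a day in our medium at 37 °C. Doubled swelling would fit a large loss, though I can't calculate a modulus from it.

Finally, I'll book another session a week into culture, since growing cells may soften things further.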